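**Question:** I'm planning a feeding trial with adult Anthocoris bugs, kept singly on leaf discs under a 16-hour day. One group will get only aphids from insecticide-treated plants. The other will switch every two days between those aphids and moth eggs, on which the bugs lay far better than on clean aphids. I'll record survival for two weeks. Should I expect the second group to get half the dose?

**Best answer:** That assumes that the previous two days leave no trace. Living things often respond to one treatment according to what preceded it. Even a short spell in saline buffer can make Pseudomonas bacteria form fewer colonies on a selective agar that they normally tolerate, though nobody knows why.

Your pretreatment is the egg meal. If it blunts appetite, the dose will be under half, and you could mistake avoidance for tolerance.

The related bug Orius largely sits out two-day gaps between egg meals, probably on reserves. It takes about a third as many caterpillars per period as it does on caterpillars alone, making overall intake roughly 15%. I'd suspect something similar in Anthocoris, but you'll need your own figure. Pilot both diets for several cycles, offering equal surpluses and counting aphids at each change, corrected against bug-free discs. Divide consumption per aphid period on the mixed diet by that on aphids alone, then halve it to estimate the relative dose.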